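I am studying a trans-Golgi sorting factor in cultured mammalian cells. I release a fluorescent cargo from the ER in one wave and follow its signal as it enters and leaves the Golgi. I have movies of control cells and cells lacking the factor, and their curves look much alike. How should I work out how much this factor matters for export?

These curves arise from all departures combined, whether sorted or not. Without AP-1 or BIG1/2, microtubule-dependent tubules can still drain the Golgi, apparently unsorted, and your factor might behave similarly.

Image both lines with and without 10 µM nocodazole, applied four hours before release and maintained. Confirm that controls still export. Fit each decline to F(t) = A·exp(−t/τ) + C and calculate τ(depleted)/τ(control). A larger ratio in nocodazole suggests a bypass. With microtubules intact, also look for tubules sharing normally separated cargoes. Similar curves alone establish only similar bulk exit speed.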